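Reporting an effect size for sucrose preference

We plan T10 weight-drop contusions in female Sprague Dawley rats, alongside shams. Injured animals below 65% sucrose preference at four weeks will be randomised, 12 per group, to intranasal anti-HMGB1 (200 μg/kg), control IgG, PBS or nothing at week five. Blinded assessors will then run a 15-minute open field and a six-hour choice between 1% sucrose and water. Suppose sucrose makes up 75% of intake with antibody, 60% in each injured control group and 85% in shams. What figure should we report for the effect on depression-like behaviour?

The comparison that isolates HMGB1 neutralisation is antibody against control IgG, which gives 75% against 60%. Selecting rats below 65% invites some rebound on retesting through regression to the mean, but randomisation follows selection, so all injured groups share that rebound and it cancels from the difference.

Movement deserves a closer look, since better hindlimb function could make drinking easier. A T10 contusion spares the forelimbs, however, and by five weeks locomotor recovery has largely plateaued and the rats have been reaching their water for weeks. Drinking roughly 10 mL at roughly 1 mL per minute of licking takes about ten minutes of the 360 available, so even a much slower rat has ample time. Both bottles demand the same effort, and preference is a ratio, so reduced mobility would mainly affect total intake. To create a 15-point difference, it would have to steer rats away from sucrose specifically. Randomisation also makes a large imbalance in injury severity unlikely, and the open field and total intake provide checks.

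The volumes are adequate as well. At roughly 10 mL total, moving from 60% to 75% shifts about 1.5 mL from water to sucrose, whereas drips are typically a few tenths of a millilitre and affect all groups alike. Ordinary bottles will not empty, and 75% lies clear of both indifference at 50% and the ceiling.

The figure to report is a 15 percentage point increase in sucrose preference over control IgG, with a confidence interval calculated from the individual animals and a note that the PBS and untreated groups agree. As a secondary description, this closes 15 of the 25 points separating injured controls from shams, or 60% of the deficit. It represents a partial reversal of anhedonia-like behaviour in injured female rats selected for low preference.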